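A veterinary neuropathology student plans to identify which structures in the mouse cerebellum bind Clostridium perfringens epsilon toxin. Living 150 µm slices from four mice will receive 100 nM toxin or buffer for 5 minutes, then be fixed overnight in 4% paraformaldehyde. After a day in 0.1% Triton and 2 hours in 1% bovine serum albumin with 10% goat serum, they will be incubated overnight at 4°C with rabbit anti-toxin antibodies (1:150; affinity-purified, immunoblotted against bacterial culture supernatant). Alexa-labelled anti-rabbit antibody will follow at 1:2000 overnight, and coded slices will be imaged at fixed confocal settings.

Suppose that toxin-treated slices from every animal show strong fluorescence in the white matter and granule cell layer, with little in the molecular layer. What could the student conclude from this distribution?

Let's ask what else could make these regions bright. The antibody was checked against bacterial supernatant, which doesn't exclude recognition of something in mouse brain. Overnight fixation also adds autofluorescence, and myelin can hold antibodies nonspecifically. But our buffer slices receive the same fixative, blockers and antibodies. To explain the pattern, these effects would have to make those slices similarly bright at the same settings. That is unlikely with affinity-purified antibody, and we would see it directly.

Could processing create the contrast? A day in Triton extracts lipids, but by then the bound toxin has been crosslinked to nearby proteins, so major redistribution is unlikely. Five minutes may not let toxin reach the centre of a slice, and antibodies may also penetrate incompletely. However, all the layers are exposed at the cut faces, so we would expect fading with depth. Poor access would hardly favour dense white matter over the molecular layer.

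Provided the buffer slices are dim, we can conclude that epsilon toxin binds preferentially to structures in the cerebellar white matter and granule cell layer, with little detectable binding in the molecular layer under these conditions. That fits binding to myelin or oligodendrocytes and to granule cell bodies or dendrites, although assigning cell types needs co-staining, for example for myelin basic protein and MAP2. The result maps binding when toxin has direct access to tissue, and doesn't establish which cells it reaches or damages in an intact animal.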